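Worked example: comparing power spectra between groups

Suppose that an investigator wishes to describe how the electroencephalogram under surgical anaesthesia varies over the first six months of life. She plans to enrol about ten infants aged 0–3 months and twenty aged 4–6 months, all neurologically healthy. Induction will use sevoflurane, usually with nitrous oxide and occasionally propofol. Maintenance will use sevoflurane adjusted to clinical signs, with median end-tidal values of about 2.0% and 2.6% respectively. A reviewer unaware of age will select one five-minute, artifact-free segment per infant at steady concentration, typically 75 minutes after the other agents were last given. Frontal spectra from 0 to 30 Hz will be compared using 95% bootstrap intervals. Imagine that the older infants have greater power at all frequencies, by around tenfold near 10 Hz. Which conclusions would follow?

The obvious reading is that the anaesthetized brain produces larger signals with age, with activity near 10 Hz becoming especially prominent by 4–6 months.

The older infants also received more sevoflurane, so could dose explain the difference? The minimum alveolar concentration (MAC) is roughly 3.2% across these ages, placing the groups at about 0.6 and 0.8 MAC. That modest step would have to raise alpha power tenfold and lift every other frequency too. In a brain able to generate anaesthetic alpha rhythms, however, they are already evident around 0.6 MAC, and deepening anaesthesia mainly shifts activity towards slower frequencies. Dose could alter the exact ratio, but it fits neither the size nor the breadth of this difference. The induction agents will have largely worn off after 75 minutes.

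The developmental reading therefore holds. Under clinically adjusted sevoflurane anaesthesia, infants aged 4–6 months have greater frontal power across 0–30 Hz than younger infants, with a marked rise in alpha activity consistent with maturing thalamocortical circuits.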